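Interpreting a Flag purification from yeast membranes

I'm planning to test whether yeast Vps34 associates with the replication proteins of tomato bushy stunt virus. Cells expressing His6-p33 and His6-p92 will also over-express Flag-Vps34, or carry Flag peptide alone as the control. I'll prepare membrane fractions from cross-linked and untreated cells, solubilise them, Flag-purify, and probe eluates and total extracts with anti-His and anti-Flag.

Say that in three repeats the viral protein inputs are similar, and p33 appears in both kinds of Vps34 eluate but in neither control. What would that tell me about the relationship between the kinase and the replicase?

The signal begins as p33 inserted into cellular membranes. Fractionation discards cytosolic Vps34, and solubilisation leaves behind any detergent-resistant or heavily cross-linked complexes. Washing removes weak partners, while incomplete elution or cross-link reversal keeps some p33 out of its expected band. These losses reduce recovery but cannot create a Vps34-dependent signal. The more abundant p33 is also easier to detect than p92, so a missing p92 band would mean little.

Alternatively, p33 could reach the eluate without being a partner. Sticking to the resin or Flag antibody would also occur in the controls, which are clean despite similar inputs. Cross-linking could trap chance neighbours, but the untreated samples give the same result. Both proteins could travel in a surviving membrane fragment, although this would require substantially incomplete solubilisation and is a less likely explanation after ordinary detergent extraction and clarification.

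At the source, over-expression could increase the amount of complex or populate a weak interaction. To explain the result entirely, it would have to produce an association that is negligible at normal abundance yet survives solubilisation and washing without cross-linking. That is possible, but Vps34 normally works on the cytosolic face of membranes, where p33 is exposed, and this virus recruits endosomal components to its replication compartment. Amplification of a real association is therefore more likely. Tagging Vps34 at its own locus would establish its extent at native levels.

The result would be good evidence that Vps34 associates with p33-containing complexes in yeast membranes, stably enough to be recovered without cross-linking, and it would support recruitment of the kinase to the viral replication machinery. It would not distinguish direct contact from bridging by another molecule, or show that the associated replicase is active or needs the kinase. Those questions require purified-protein binding and replication assays with deleted or inactive Vps34.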